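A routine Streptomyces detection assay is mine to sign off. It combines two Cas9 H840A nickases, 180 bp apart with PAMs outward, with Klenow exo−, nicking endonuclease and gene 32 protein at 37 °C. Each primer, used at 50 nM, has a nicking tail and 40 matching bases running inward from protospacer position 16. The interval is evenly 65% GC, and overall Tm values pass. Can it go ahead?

An overall Tm can mislead when a bound protein prevents part of the primer's site from being copied. Cas9 probably does that here, leaving first strands that pair only with the other primer's 3′ overhang. Amplification suffers if that remnant is too weak, so it must exceed 50 °C unassisted.

How much remains in this design? Taking away 16 flap-binding bases leaves 24, and at 65% GC a 24-base duplex has a predicted Tm comfortably above 50 °C. These primers already meet the conditions under which the method works. I'll sign it off unchanged.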